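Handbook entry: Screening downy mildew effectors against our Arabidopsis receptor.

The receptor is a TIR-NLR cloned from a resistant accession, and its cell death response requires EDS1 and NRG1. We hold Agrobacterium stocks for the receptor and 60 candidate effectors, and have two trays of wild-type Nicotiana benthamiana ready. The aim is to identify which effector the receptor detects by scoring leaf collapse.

This TIR-NLR signals through EDS1 and NRG1, outside the NRC network. Replacing helpers in nrc2/3/4 plants is useful when a foreign NRC-dependent sensor activates resident NRCs without an effector, so it does not apply here.

1. Use the wild-type plants, because they supply EDS1 and NRG1.
2. Infiltrate the receptor with one effector per spot, so that each response has one candidate cause.
3. Include each construct alone and a known positive pair, to reveal background death or failed delivery.
4. Score at three days and repeat any hits, because leaves vary.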